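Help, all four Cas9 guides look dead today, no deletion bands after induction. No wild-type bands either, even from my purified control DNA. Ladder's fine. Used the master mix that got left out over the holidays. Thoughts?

It's almost certainly the master mix. Your purified control DNA should give a wild-type band whatever Cas9 did, so the PCR has failed and this gel tells you nothing about your guides. The good ladder clears the gel and stain, and a long spell at room temperature can ruin the polymerase or dNTPs.

Bin that tube and run a small test with properly stored mix and fresh water. Include the control DNA with your screening primers, the same DNA with a primer pair that always works (16S is fine for bacteria), and a no-template control. Use about 10 ng of genomic DNA per 25 µl reaction and your usual programme. Add a sample or two from each guide, since you may get your answer today. If the control band returns, rerun the full screen.

If only the trusted pair works, suspect the screening primers or cycling conditions. Make fresh dilutions from the stocks, try an annealing gradient, and check that the extension time covers the wild-type product, allowing about a minute per kb for Taq. If neither pair works, try another DNA prep and check that nobody has edited the cycler programme. If the control works but your samples stay blank, dilute them tenfold, because too much cell material inhibits PCR.

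Meanwhile, keep the induced plates or cultures in the fridge and patch the colonies you want to test onto a numbered plate. There's no reason to repeat the induction or redesign anything yet. When you open the new mix, freeze it in small aliquots so that the next tube left on the bench costs you only a few reactions.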